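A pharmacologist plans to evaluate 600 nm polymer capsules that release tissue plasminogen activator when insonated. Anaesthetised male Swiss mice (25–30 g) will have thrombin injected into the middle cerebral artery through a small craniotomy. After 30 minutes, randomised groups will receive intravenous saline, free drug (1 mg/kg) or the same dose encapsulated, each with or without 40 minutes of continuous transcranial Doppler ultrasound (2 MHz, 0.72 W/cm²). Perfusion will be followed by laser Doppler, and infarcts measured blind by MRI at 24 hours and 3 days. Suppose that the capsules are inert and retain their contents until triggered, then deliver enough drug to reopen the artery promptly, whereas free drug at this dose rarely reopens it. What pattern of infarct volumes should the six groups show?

Let's start with which arteries reopen early, because that determines how much cortex survives. Saline does nothing, free drug rarely works, and untriggered capsules keep their contents. Only capsules plus ultrasound restore flow promptly, at a little over 30 minutes, when much of the territory is still salvageable.

We should ask whether ultrasound acts by itself. It can assist thrombolysis, so free drug plus ultrasound may reopen a few extra arteries, but it would have to rescue most of them to rival the capsules. That is unlikely at a weak dose without microbubbles. Forty minutes of insonation could also warm a small skull and worsen injury. We should monitor head temperature, but warming would have to be substantial to cancel early reperfusion, and saline plus ultrasound would expose it.

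We also know that thrombin clots can clear spontaneously. This adds scatter, but late reopening saves much less tissue.

So we expect clearly smaller infarcts with capsules plus ultrasound, and similarly large infarcts in the other five groups, perhaps with a slight reduction for free drug plus ultrasound. The ranking should hold at 24 hours and 3 days, although oedema will shift absolute volumes, and small infarcts should track early Doppler recovery.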